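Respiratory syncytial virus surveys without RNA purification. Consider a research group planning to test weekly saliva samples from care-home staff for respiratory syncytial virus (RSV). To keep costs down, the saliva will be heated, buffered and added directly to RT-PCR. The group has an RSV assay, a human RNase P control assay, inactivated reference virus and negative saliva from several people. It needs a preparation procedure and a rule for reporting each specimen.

The most important choice is which part of the tube enters the reaction. Take the upper liquid and leave the sediment undisturbed.

This advice comes from heated, buffered saliva spiked with inactivated SARS-CoV-2 and assayed for N1 with SYBR Green. There, mixing immediately before transfer raises the threshold cycle (Ct). Some salivas hardly change, while others lose their signal altogether, probably because inhibitory particles reach the well. The familiar effort to obtain a uniform aliquot thus hides virus that is present. The benefit of settling is not established for RSV, but mixing should not be presumed harmless.

Begin from conditions that work for SARS-CoV-2. Hold 20–50 µL of saliva at 95 °C for 30 minutes, then mix in the same volume of 2× TBE-Tween, a Tris-borate-EDTA buffer containing detergent. Do no further mixing of that tube. After at least five minutes at room temperature, pipette 5 µL of supernatant into 15 µL of master mix. A tube whose sediment has been disturbed must settle again first.

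Because findings are not the same in every laboratory, test the handling before the survey opens. Add inactivated RSV to a range of negative salivas, keeping donors separate. For reference, the SARS-CoV-2 version of this check uses roughly a million genome copies per mL. Heat, buffer and split each sample. On a single plate, run replicates of one portion freshly mixed and the other settled. If mixing repeatably delays or abolishes amplification in any of the salivas, the assay is susceptible.

Reporting also needs care. In the SARS-CoV-2 system, about one spiked saliva in ten remains negative after settling even though RNase P amplifies. A good human control therefore does not prove that virus would have been found.

Report negatives as "RSV not detected," and obtain a swab from anyone in whom infection is still suspected.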